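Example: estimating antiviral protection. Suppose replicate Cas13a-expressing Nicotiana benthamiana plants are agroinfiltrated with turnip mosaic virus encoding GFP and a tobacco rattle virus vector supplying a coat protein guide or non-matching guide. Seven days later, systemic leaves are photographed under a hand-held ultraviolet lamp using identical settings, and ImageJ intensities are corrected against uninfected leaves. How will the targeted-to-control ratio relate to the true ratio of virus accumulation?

GFP is translated as part of the viral polyprotein, so its production is tied to that of the viral proteins. It matures in roughly an hour, against several days of systemic spread, and its persistence makes it a cumulative measure, much like coat protein.

Reporter loss could break this link, but deletion variants would have to occupy a substantial share of the leaf within one week. They usually become important over longer infections or passages, and a coat protein guide gives no special advantage to losing GFP.

Imaging is the other concern. Uneven lamp illumination might shift individual readings by roughly 10 to 20%, but it should not favour either treatment, and uninfected leaves supply the background correction. Clipping or JPEG encoding would compress differences: a uniform halving of light can read as about 0.73 in a JPEG. However, much of the difference at seven days is likely to lie in infected area, which is less affected, and unsaturated linear images avoid the distortion.

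The corrected ratio should therefore approximate the true accumulation ratio, with half the whole-leaf fluorescence indicating roughly half the virus. It is a semiquantitative estimate, tending to understate protection if images are nonlinear and losing precision near background.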